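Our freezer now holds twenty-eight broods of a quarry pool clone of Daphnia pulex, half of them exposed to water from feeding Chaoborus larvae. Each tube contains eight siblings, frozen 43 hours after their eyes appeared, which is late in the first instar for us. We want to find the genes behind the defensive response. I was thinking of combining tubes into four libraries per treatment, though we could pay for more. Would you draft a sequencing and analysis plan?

A quick comparison of those pools could report that the predator shuts down cuticle production when the exposed animals were merely further from molting. At this age, some broods may be in premolt and others still in transition. That division can be stronger than the cue response and need not fall evenly between treatments.

1. **Leave the tubes separate.** Combining them would permanently conceal their phases. Expect to set some broods aside later.
2. **Sequence every extract of good quality.** You need each brood's levels of chitin synthase 1 (kkv) and neverland1 (nvd1), which both increase as the molt approaches. If funds run short, assay aliquots by RT-qPCR, normalize to stable references, and submit exposed and control broods with similar levels. This screen is sensible but has not been validated.
3. **Find the sub-stages.** Plot principal components from about 500 of the most variable genes, shading points by marker level. A cluster high in both is premolt, while intermediate levels indicate transition. Support for this pattern rests on one clone, so omit exclusions if yours shows no division.
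4. **Compare like with like.** This matters most. List how many exposed and control broods each sub-stage contains, and work only within those that replicate both. Publish that table and your exclusions.
5. **Model what remains.** Compute phase as the first principal component of variance-stabilized kkv and nvd1 counts. Compare the count models `~ phase + treatment` and `~ phase` by likelihood ratio. If you later sample more stages, regress phase on stage, keep the residuals, and test each stage separately.
6. **Check the answer.** Without overlapping phase scores, you cannot attribute differences to the cue. See how far adjustment moves the fold changes, particularly for cuticle and protease genes. Leave those in, because many are real responders too.
7. **Examine timing separately.** The cue may delay molting, though this is not established, and adjustment would remove that effect. Test phase against treatment, and consider a postmolt collection next time.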